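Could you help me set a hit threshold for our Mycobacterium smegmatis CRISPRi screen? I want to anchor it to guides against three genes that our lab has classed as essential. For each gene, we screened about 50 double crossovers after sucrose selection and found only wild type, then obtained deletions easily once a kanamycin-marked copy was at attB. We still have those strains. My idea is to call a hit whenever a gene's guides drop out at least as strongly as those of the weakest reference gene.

First establish that cells need those three genes. Your results show that the deletions were hard to isolate, which can also be true of a mutant that grows well. A dispensable reference would pull your threshold toward zero and fill the list with false hits.

1. Reconfirm the native deletion in each stored strain.
2. Give each strain equal amounts of two hygromycin-marked attB vectors in separate transformations, one empty and one carrying its gene.
3. Select with hygromycin only, matching the screen's medium and temperature, and wait for slow colonies.
4. Find kanamycin-sensitive clones, verify putative nulls by PCR and Southern blot, and calculate true replacements per microgram.
5. Keep a gene as a reference if only the gene-bearing vector replaces the resident one. Drop it if the empty vector does about as well, because you have just made a living null. Sequence very rare nulls for suppressors, and use regulated depletion if both vectors fail.

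Then set your threshold using the references that passed, checking that their guides separate clearly from nontargeting controls.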